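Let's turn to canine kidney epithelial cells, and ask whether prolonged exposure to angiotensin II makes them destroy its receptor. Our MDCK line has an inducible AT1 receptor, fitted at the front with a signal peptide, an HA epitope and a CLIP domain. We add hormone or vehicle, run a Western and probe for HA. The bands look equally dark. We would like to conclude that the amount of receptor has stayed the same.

But which molecules did we count? You probably assume that SDS makes a tag visible on all of them. In this kind of construct, however, anti-HA can pass over the mature, N-glycosylated majority and show only an immature minority. The hormone acts on mature receptor at the surface, so that pool could shrink while our band stays unchanged.

So change the antibody. Use anti-SNAP antiserum that recognizes CLIP, and look for two bands that parental cells lack. To tell them apart, induce one dish in the continuous presence of about 6 micromolar tunicamycin, which blocks N-glycosylation. On this new blot, the slower, mature band should give way to the faster one. Now subtract background, add mature to immature, and divide by your loading control. That is the number to compare between hormone and vehicle. Radioligand binding offers a separate check on binding-competent receptor.

Please don't conclude that every HA tag fails. The evidence is limited, and the mechanism is unsettled. Put both antibodies on the same lysates, and rely on HA only when their patterns match.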